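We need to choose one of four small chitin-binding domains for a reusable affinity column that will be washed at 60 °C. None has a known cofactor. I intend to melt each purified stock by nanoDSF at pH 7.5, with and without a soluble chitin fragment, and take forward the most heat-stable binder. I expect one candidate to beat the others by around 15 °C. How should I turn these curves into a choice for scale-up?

First establish that the leader's advantage belongs to the protein. A small domain's unusually high melting temperature (Tm) can fall after Chelex treatment, as happens with a fungal muramidase's cell-wall-binding domain. Stabilization by stray metal is the likely explanation, and you could not count on such metal staying through column washes.

Reserve half of every stock. Treat the remaining proteins, buffer and chitin fragment separately with washed, buffer-equilibrated Chelex, trying 50 mg per mL for an hour first. Remove the resin, move to metal-free plastic, and recheck pH and protein concentration. Melt both sets in triplicate under identical conditions, with and without the corresponding ligand.

For each candidate, calculate Tm(untreated) − Tm(treated). Where this exceeds scatter, see whether about 1 mM pH-matched EDTA similarly lowers the untreated Tm and one equivalent of zinc restores the treated one. Passing both supports using the treated value, while failure calls for examining other metals, pH and damage.

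Judge binding within the treated set, and scale up the binder with the highest validated treated baseline.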